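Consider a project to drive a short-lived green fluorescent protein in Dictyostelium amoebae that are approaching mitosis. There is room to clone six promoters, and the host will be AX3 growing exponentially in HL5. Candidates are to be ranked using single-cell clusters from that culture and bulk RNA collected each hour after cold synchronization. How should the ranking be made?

Each bulk sample averages previously chilled cells, which divide within 2–3 h and again near 8 h. Tight synchrony makes the first division conspicuous, but does not ensure resemblance to unchilled cells. Indeed, their cytokinesis markers are concentrated among genes peaking at 5–7 h, and their growth markers near 3 h. Hence a reasonable, though unvalidated, ranking orders cytokinesis markers by mean expression at 5–7 h divided by expression at 3 h. Confirm from the complete profiles that the leaders rise ahead of the second division, then clone the top six and test them beside a red PCNA reporter.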